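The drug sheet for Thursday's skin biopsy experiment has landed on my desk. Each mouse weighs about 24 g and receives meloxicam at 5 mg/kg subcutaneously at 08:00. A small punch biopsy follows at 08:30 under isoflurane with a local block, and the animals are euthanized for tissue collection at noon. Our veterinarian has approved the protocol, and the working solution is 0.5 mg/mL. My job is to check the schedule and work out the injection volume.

Meloxicam disappears quickly in mice, with a half-life of around 2.3 hours, so I first need to know how long it must last. Trouble comes when it is expected to cover days. In bottles, it gets consumed mainly overnight and runs low in daylight. Injections every 12 to 24 hours leave gaps as well, and prolonged high dosing can injure the gut.

Here the experiment ends at noon, four hours after a single injection. That dose is reasonably tolerated and keeps plasma at estimated therapeutic levels for about six hours. The entire recovery fits inside that window, delivery does not depend on drinking, and there is no repeated exposure. I see no reason to alter the drug or add plasma sampling.

The usual weight-based calculation applies. A dose of 5 mg/kg × 0.024 kg is 0.12 mg, which is 0.24 mL of our solution. I'll adjust that to each animal's weight on the morning and do our normal postoperative pain checks. The schedule can go ahead as written.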